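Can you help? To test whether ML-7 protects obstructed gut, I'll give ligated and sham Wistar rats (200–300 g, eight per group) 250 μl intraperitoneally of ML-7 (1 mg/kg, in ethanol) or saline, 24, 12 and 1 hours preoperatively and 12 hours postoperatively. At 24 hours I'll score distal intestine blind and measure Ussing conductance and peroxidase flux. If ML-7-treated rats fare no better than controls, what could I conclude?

I first want to know whether ML-7 is the only difference between the groups. A 250 μl intraperitoneal injection with a saline control is routine for drugs in water, and it relies on the carrier being harmless. Here the carrier is ethanol. If it is undiluted, as written, each injection contains about 0.2 g, or roughly 0.7 to 1 g/kg, and each rat gets four.

Could that matter beside an obstruction? I think it could. The systemic dose is appreciable, but the local exposure worries me more, because concentrated ethanol injures the serosa it touches and causes chemical peritonitis. Ethanol also increases intestinal permeability. I would expect it to push injury scores, conductance and peroxidase flux upward, against any protection, while the saline rats escape that insult. The treated shams might expose the damage, but I couldn't simply subtract it, since distended, poorly perfused bowel may suffer more than healthy bowel.

I also wonder whether enough inhibitor is acting at the end, twelve hours after the last dose. That is less clearly a fault, since early inhibition could prevent later damage, but a negative result would say little about the kinase without evidence that mucosal myosin light chain phosphorylation fell.

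So I could conclude only that ML-7 in ethanol did no better than saline. I couldn't conclude that ML-7 fails to protect, because solvent injury could mask a real benefit. Before starting, I would dilute a concentrated stock into saline, aiming for a few percent ethanol at most and checking that the required 0.8 to 1.2 mg/ml stays dissolved, with a larger injection volume if necessary. I would give ligated and sham controls that identical vehicle on the same schedule. No benefit then, despite reduced phosphorylation, would be meaningful evidence against protection in this model.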